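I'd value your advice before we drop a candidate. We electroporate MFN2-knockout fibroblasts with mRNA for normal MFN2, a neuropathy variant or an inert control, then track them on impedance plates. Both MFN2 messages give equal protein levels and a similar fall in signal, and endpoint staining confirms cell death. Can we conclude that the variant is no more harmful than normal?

Not yet. The paralog MFN1 might make added normal MFN2 toxic, concealing a difference. If MFN1 is abundant, deliver all three mRNAs a day after either control or MFN1 siRNA, using a depletion that keeps inert-control cells healthy. Confirm knockdown and matched expression. Divide each signal by its siRNA-matched inert control, and test across independent runs whether depletion widens the gap between variant and normal. Death persisting only with the variant supports a toxic gain of function. Evidence for this masking is sparse, so check with a second siRNA.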